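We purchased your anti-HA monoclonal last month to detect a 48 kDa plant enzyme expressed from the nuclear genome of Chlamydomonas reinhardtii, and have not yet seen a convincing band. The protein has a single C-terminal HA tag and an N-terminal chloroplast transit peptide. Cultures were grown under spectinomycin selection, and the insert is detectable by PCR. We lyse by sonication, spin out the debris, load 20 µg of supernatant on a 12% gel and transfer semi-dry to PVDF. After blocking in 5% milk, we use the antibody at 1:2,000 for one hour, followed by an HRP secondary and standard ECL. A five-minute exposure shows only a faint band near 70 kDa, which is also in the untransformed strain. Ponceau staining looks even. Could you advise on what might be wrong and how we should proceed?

The likeliest cause is low expression, as many PCR-positive Chlamydomonas transformants silence their transgenes. The 70 kDa band is nonspecific. We suggest the following:

1. Include a known HA-tagged protein. If it gives no signal, check your secondary and ECL, then contact us about the antibody.
2. Blot whole cells heated in SDS sample buffer beside your pellet and supernatant, since you may be discarding the enzyme.
3. Load 40 to 50 µg, incubate at 1:1,000 overnight at 4 °C, and use high-sensitivity ECL. Transit peptide cleavage will make the protein a few kDa smaller than its precursor.
4. Screen at least 24 independent transformants in mid-log phase, confirming that the tag is present and in frame.

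If all remain negative, try a codon-optimized, intron-containing gene with 3×HA in UVM4 or UVM11.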